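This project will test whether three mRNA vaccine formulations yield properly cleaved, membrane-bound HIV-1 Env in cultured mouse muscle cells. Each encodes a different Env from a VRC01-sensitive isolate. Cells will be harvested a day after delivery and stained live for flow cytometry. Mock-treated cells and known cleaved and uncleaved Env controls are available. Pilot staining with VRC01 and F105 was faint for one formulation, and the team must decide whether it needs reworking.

Expression will be assessed with both 2G12 and PGT121, in case an Env lacks one epitope. Faint VRC01 staining will not count as failed delivery, nor a low VRC01/F105 ratio as failed cleavage. A shielded CD4 binding site can produce both findings in plentiful, cleaved Env from a neutralization-sensitive isolate.

The primary outcomes will be PGT151 binding and non-neutralizing binding (F105, b6 and 39F), titrated and reported separately. Each will be calculated as (antibody − mock)/(expression marker − mock). PGT145 will provide supporting evidence only.

A formulation will provisionally pass if PGT151 is strong and non-neutralizing binding is weak. It will fail if non-neutralizing binding is strong. Expressed Env showing neither signal will be recorded as unresolved.

Support for these rules comes from a narrow set of clade B Envs, so we will check them in muscle cells. Thresholds will come from our controls in these cells, normalized to the matching marker. Passing and unresolved Envs will be compared with cleavage-defective counterparts, which should express equally but bind more non-neutralizing antibody. Final acceptance will require predominantly gp120 after cleavage-independent immunoprecipitation of plasma membrane Env, blotted beside the uncleaved control.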